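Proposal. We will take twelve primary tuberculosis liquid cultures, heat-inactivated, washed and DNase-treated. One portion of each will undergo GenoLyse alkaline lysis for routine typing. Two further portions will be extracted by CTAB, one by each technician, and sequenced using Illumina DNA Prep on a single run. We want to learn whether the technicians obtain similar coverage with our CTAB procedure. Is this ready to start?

Review. Run-to-run variation would be the first objection, but all the libraries share one run.

I did notice a laborious preparation being done alongside a quick, harsher one. Such work can be redundant when the harsh step leaves enough signal and either preparation would answer the question. Fly brains, for instance, retain differences in lactate sensor fluorescence after brief fixation, which can spare live imaging. Likewise, although alkali denatures DNA, precipitated and bead-cleaned GenoLyse extracts can sequence comparably to CTAB extracts. The reason is unknown, and Xpert buffer fails despite high yields.

Your GenoLyse portions may well be sequenceable, but your question is how two people perform CTAB. No GenoLyse library, however good, could tell you that. Go ahead with the twenty-four CTAB extractions as written, and compare coverage within each pair at equal read numbers.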